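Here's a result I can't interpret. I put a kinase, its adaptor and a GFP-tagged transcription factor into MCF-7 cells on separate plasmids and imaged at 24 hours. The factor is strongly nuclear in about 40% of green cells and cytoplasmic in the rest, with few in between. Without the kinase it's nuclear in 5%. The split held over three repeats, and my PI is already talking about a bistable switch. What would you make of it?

My first bet is that the 40% are the cells that express enough of both kinase and adaptor. GFP only reports the factor's plasmid, and even with premixed DNA, many transfected cells can fail to express all three. If the response saturates, that can give two clean groups. It would also repeat reliably, so the result supports kinase-driven nuclear accumulation but doesn't yet show bistability.

The quickest test is to stain for kinase and adaptor in separate channels, setting each threshold on cells transfected with everything except that plasmid. Then plot each cell's nuclear-to-cytoplasmic GFP ratio against their levels.

- If cytoplasmic cells lack one component, incomplete co-expression explains it. Extra DNA is unlikely to help. Express kinase and adaptor from one plasmid with a red marker and score double positives, or use stable lines, and the nuclear fraction should rise.
- If localisation flips at a particular expression level, you have a threshold, which can occur without bistability.
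- If both states occur at matched levels, consider cell cycle stage or pulses of nuclear entry. DNA staining with EdU tests the first, and overnight live imaging tests the second.

Check your existing images too, since a relationship with GFP brightness would suggest a dose effect. Include kinase-dead and no-adaptor controls next time.

To claim bistability, your PI will need history dependence. Using an inhibitor or inducible kinase, approach the same intermediate activity from high and from low, and allow time to settle. If cells stay nuclear coming down but cytoplasmic going up, the switch becomes a serious possibility.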